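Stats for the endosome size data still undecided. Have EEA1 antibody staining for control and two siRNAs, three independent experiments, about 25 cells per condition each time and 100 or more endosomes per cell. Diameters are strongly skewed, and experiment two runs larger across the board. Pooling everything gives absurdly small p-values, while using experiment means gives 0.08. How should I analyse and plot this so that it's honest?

Use the experiment as your replicate (n = 3), but include it as a blocking factor. Pooling treats related endosomes as independent, while an unpaired test on means counts experiment two's overall shift as noise.

1. Log-transform the diameters, which reduces the skew and turns proportional shifts into additive ones.
2. Average the logs within each cell, then average the cells within each condition and experiment, giving nine values.
3. Run an ANOVA with condition and experiment as factors and no interaction. In Prism, use repeated measures one-way ANOVA matched by experiment, assuming sphericity.
4. Compare each siRNA with control using Dunnett's test, and back-transform to report fold changes with 95% confidence intervals.
5. Draw a SuperPlot on a log axis, with each cell's geometric mean as a small dot coloured by experiment. Overlay the nine summary values, joined within experiments, and state all three sample sizes in the legend.

A mixed model on cell values is useful if cell numbers are very uneven, but needs random effects for both experiment and condition within experiment.

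If your 0.08 already came from a matched analysis, report it with the effect size and whether both siRNAs agree across runs. Should you need a firmer answer, fix the number of additional experiments beforehand, since measuring more endosomes will barely help.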